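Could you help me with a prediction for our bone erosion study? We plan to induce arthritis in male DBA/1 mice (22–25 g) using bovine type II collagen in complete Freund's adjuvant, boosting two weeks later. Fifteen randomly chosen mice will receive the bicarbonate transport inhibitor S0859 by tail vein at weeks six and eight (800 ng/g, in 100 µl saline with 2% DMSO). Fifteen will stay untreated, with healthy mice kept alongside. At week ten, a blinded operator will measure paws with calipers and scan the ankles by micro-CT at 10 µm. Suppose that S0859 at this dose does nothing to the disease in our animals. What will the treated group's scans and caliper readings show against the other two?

If I imagine this study wrongly crediting an inactive drug, with both control groups looking fine, I end up at the injections. Only treated mice receive DMSO, restraint and a needle, so neither control would reveal their effects.

DMSO can dampen inflammation, so how much is there? Two percent of 100 µl is 2 µl, roughly 90 mg/kg. Anti-inflammatory effects generally involve doses nearer grams per kilogram, given repeatedly. Here there are two small doses, starting after arthritis has usually appeared, and the last will have cleared long before week ten. To mislead me, they would have to suppress weeks of erosion or leave swelling reduced a fortnight later. I find that very unlikely. Two brief episodes of restraint seem equally inadequate, since the corticosterone rise lasts only hours. Vehicle injections would tidy the comparison, but I wouldn't expect them to change it.

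So I predict that treated mice will resemble untreated arthritic mice, within this model's usual wide scatter. Both groups should have thicker paws than healthy mice, even if swelling has partly subsided, and their scans should show similarly pitted joint surfaces and loss of bone around the ankle. The healthy ankles should remain smooth and intact.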